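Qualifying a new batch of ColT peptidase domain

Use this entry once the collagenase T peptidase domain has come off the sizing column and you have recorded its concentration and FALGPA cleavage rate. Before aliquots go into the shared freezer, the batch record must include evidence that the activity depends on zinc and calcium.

1. Incubate overnight at 4 °C in 10 mM EDTA, whose effect is reversible. Don't substitute 1,10-phenanthroline, because zinc, calcium or both won't undo its inactivation.
2. Desalt this sample and a parallel mock, since leftover chelator captures added metal.
3. Give each nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes. Rescue requires the pair.
4. Assay against mock given both. Accept a few-fold rescue, because stripping leaves appreciable activity.
5. On first use, run phenanthroline alongside to verify the difference, as not every lab sees it.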